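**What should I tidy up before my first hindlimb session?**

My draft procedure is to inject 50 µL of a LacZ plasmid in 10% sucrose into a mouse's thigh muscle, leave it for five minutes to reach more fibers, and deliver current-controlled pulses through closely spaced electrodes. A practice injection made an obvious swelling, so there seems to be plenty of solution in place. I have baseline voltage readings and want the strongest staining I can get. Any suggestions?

Pulse immediately after injecting, with the electrodes already placed and the stimulator armed to allow about twice your baseline voltage. At constant current, sucrose strengthens the field by approximately G_baseline/G_pulse, where conductance G = I/V. A big swelling does not keep conductance low. Expect roughly 40% of the drop to vanish within a minute, costing perhaps half your expression, and all of it by five minutes. Those estimates rest on limited evidence, so check that I/V during your own pulses is below baseline.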